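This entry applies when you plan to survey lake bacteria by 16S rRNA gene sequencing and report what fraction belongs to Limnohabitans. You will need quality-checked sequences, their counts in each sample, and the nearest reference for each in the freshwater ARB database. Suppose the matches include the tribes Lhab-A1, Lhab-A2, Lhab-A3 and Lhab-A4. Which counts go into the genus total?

1. Keep the tribes separate and record the database version. In one version, Lhab-A2 contains both LimD, a Limnohabitans lineage, and GKS16, a relative of Polaromonas. Even a perfect match to that tribe cannot establish the genus, and counting it whole brings in any GKS16 present. Whether later releases share the problem isn't established.

2. Apply the defaults. Accept Lhab-A1 and Lhab-A3 as Limnohabitans, because those labels hold at genus level in that version. Report Lhab-A2 and Lhab-A4 as Comamonadaceae with their tribe labels. Keep Lhab-A4 out of the total, since its membership stays unresolved even after realignment.

3. If the genus of the Lhab-A2 sequences matters, a workable approach is to place them among named relatives. Gather the tribe's references and named members of Limnohabitans, Polaromonas, Rhodoferax and Curvibacter. A tree cannot show affinity to a genus you left out.

4. Include clones FukuN55 and PIB-25 to mark LimD, which is defined only by environmental sequences. Mark GKS16 with clones GKS16 and JEG.e1.

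5. Realign the references and your sequences together, for example with MAFFT, instead of relying on ARB's built-in aligner. Bootstrapping or changing tree algorithms does not test the alignment underneath.

6. As a check, build one bootstrapped tree from the new alignment and see which lineage each sequence joins. Leave weakly supported sequences undecided. How well this resolves short amplicons is uncertain.

7. Look for corroboration at the R-BT065 and Rho-BAL47 probe sites if your reads cover them. LimD carries both targets and GKS16 lacks both. Do not exclude Limnohabitans on a missing R-BT065 target alone, because its LimA lineage lacks that one too.

8. Sum Lhab-A1, Lhab-A3 and only those Lhab-A2 sequences whose own placement supports Limnohabitans. List the remainder separately under family and tribe.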